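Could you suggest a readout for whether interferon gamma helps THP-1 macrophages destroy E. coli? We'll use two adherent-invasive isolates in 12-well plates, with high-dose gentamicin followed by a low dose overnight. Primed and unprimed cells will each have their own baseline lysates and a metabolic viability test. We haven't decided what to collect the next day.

Most people would worry that priming changes uptake, but your separate baselines account for that. The harder issue is that a compartment can empty by more than one route, so its contents cannot identify any single rate. Immunologists can find normal macrophage numbers in a mouse's abdomen despite defective movement, perhaps because slower departure offsets slower arrival.

In your wells, bacteria that exit alive are killed by gentamicin and scored as destroyed, even when bulk viability is normal. If priming promotes exit you'll overestimate its effect, and if it restrains exit you could miss a benefit.

Collect both supernatant and lysate. Two hours beforehand, wash twice and switch to antibiotic-free medium, plating the last wash to detect carryover. Compare retention and the released fraction between treatments. Check both isolates for growth in that medium by timed colony counts without macrophages, because turbidity can miss early divisions. If either multiplies within two hours, shorten the collection period.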